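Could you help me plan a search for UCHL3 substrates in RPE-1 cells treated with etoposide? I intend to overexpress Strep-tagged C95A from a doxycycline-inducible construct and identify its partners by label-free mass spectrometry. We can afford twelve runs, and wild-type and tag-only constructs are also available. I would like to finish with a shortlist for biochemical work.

Include the wild-type enzyme as a bait in its own right. When overexpressed in U2OS cells, it pulls down Ku80, which it can deubiquitylate in vitro, but C95A fails to recover that protein. The mechanism is unresolved, and in RPE-1 cells this is a loss to check for.

1. Divide your runs into four replicates each of wild type, C95A and tag alone, all treated identically.
2. Score each bait against the tag, initially at twofold enrichment and a 5% false discovery rate.
3. Pool the hits. This step matters most, since requiring a stronger mutant signal would eliminate a candidate like Ku80.
4. If you want a local check, blot small pulldowns for Ku80 at matched bait recovery. Try another partner if neither bait exceeds the tag. The blot speaks only for that partner and cannot explain a loss.
5. Incubate purified, ubiquitylated candidates with GST-UCHL3 or GST, and blot for ubiquitin removal, since binding alone does not demonstrate catalysis.

Build the shortlist from both baits, including proteins that only wild type recovers.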